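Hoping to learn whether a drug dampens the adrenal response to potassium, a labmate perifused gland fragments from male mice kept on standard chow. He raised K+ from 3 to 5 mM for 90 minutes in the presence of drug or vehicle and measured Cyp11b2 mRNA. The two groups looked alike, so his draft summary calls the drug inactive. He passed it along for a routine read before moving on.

The conclusion is premature, because the tissue may have offered nothing to inhibit. He should look at his vehicle samples and ask whether 5 mM K+ raised the transcript above the 3 mM controls at all. With male donors, no detectable rise is expected. Female fragments give about a twofold increase, so the main correction is to repeat the work in females.

His choice was understandable, since dietary potassium raises aldosterone in mice of either sex. Why isolated male tissue would differ is unknown, and support for the difference is still sparse. He can check it by running both sexes side by side without pooling them. Another strain, or a stronger or longer stimulus, might work in males.

The repeat should go as follows.

1. Obtain eight-week-old C57BL/6 females, starting from about six per treatment. Give them food containing less than 0.02% potassium overnight. This presumably lowers baseline expression, though its separate contribution is unknown.
2. Clean the adrenals of fat and cut each into four. All pieces of one gland will be stimulated, and the opposite gland will be that mouse's control.
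3. Equilibrate for 30 minutes in carbogen-gassed medium containing 3 mM K+, flowing at 0.15 mL/min at 37°C.
4. Apply vehicle, drug or 10 nM tacrolimus for 60 minutes. Tacrolimus should eliminate the response.
5. Maintain those treatments through 90 minutes at 5 mM K+, leaving control glands at 3 mM.
6. Subtract each control's reference-normalized Ct from its stimulated partner's. Test this ΔΔCt between drug and vehicle, and express induction as 2^(−ΔΔCt).

He should run vehicle alone first, expecting ΔΔCt near −1, and recheck sex and diet if it is flat. With standard deviation s from that run, about 16s²/d² mice per group give 80% power for a difference of d cycles. Until induction is demonstrated, his summary should describe the drug's effect as undetermined.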